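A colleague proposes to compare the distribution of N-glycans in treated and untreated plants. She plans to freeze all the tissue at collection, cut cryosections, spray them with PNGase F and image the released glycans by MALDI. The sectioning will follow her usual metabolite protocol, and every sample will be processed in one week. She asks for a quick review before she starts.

The weak point is committing every sample to unfixed sections. Soybean nodules cut fresh-frozen produce no identifiable glycans, possibly because glycoproteins wash away without crosslinking. The same organ produces dozens after formalin fixation and paraffin embedding. Laboratories do not all agree on this, and her tissue could respond differently, so she needs a small trial.

She should fix spare tissue in 10% formalin for 24 hours, embed it in paraffin and cut 7 µm sections. After dewaxing, rehydration and 30 minutes of steaming in citraconic buffer near pH 3, the slides should go into a desiccator with no water exchange. She should then spray PNGase H+ and incubate them in a humid chamber for two hours at 37°C. This pairing finds more kinds of glycan than the standard PNGase F procedure.

Matched cryosections and one water-exchanged paraffin slide should receive the same enzyme batch, so that she can compare glycan numbers and locations. I recommend paraffin for the main experiment, with a switch to cryosections only if they prove equally good.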